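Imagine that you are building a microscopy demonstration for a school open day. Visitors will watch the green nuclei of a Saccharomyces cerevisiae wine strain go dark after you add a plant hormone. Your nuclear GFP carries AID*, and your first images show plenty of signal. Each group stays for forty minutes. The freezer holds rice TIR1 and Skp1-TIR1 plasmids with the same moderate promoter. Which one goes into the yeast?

Most people would reach for the fusion, since tethering should help assemble the ligase and it works well in fission yeast. In budding yeast, however, it can weaken degradation. Expect dark nuclei in around two hours with the fusion, but around twenty minutes with plain TIR1. The price of that speed is losing perhaps a third of your starting brightness, which the fusion would preserve. You have signal to spare, so choose plain TIR1. The evidence is narrow, so rehearse with both, imaging every few minutes beside an auxin-treated, receptor-free control.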